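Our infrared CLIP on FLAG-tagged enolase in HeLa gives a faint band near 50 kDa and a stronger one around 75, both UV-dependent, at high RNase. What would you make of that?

My best bet is that the 75 kDa band is your enolase-RNA complex, assuming you label by ligating the usual infrared adaptor. FLAG-enolase runs near 50 kDa, and the adaptor plus RNA stub adds roughly 15 to 25 kDa, even at high RNase. The faint band could be a clipped enolase or a smaller co-purifying protein carrying adaptor.

If you label with a single dye-coupled nucleotide, the shift is tiny, so 50 would be enolase and 75 probably another RNA-binding protein. Less likely, it is a minor, slower form of enolase that crosslinks well, so check a long FLAG exposure at 75, with and without UV, before dismissing it.

One more experiment should settle it:

- Omit the ligase in one lane. Signal from ligated RNA should vanish.
- Run three tenfold RNase dilutions. A real complex should spread upward into a smear as RNase falls.
- Include irradiated, untagged HeLa. Any band that persists is background from the antibody or beads.
- Heat one lysate in 1% SDS and dilute tenfold into buffer with 1% NP-40 before the IP. Enolase signal should survive while partners drop out.

If the adaptor causes the shift, don't expect a matching 75 kDa band on the FLAG western, since too little protein is crosslinked and ligated. If its identity remains unclear, a GFP fusion should move it up by about 27 kDa. Once it checks out, cut from about 75 to 130 kDa in a partially digested sample for libraries.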